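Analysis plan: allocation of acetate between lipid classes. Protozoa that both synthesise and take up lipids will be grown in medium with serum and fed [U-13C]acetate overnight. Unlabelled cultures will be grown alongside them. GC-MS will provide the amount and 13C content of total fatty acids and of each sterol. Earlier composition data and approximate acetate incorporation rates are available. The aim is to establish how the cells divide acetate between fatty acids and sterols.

Enrichments will not be ranked as though they were rates. A fatty acid pool five to ten times larger than the sterol pool shows five to ten times less excess 13C for the same input, which can disappear into natural background. Its size does not imply greater input, since serum can fill it.

We will first predict each excess as incorporated tracer carbon divided by total pool carbon, taking the two figures from independent sources. If a prediction approaches the scatter of unlabelled controls, allocation will be measured with [1-14C]acetate, whose natural background is negligible.

Lipids will then be transesterified, separated by thin-layer chromatography and counted. Retained acetate equals band dpm divided by medium dpm per nmol of total acetate, normalised to time and cell number. Glucose, threonine and leucine will be held constant.

The 13C cultures will identify which sterols are made. Flat fatty acid enrichment will be reported as below detection, with an upper bound. If the radiolabel result exceeds that bound, dilution alone cannot explain the disagreement.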